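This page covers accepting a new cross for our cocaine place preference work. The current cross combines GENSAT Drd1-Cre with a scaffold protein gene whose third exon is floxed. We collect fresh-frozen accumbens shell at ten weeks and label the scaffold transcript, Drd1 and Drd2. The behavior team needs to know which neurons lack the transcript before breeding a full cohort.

An adult section reflects every recombination event in a cell's history, whichever marker that cell expresses now. With this driver, most shell D2 neurons can lose the target mRNA too. Evidence is sparse and a developmental cause is unconfirmed, so test every cross.

1. Stain Cre-negative littermates beside the conditionals, because D2 neighbors cannot be assumed normal.
2. Include germline nulls, because roughly a fifth of cells can appear positive with no intact gene.
3. Map the probe against exon 3 and run RT-PCR across the deletion, since a probe overhanging a short deletion can detect truncated messages.
4. Fix dot and intensity criteria from the reference animals, then score blind so that expectations cannot shift the calls.
5. Convert each type's positive fraction to (conditional − null) / (Cre-negative − null), which estimates retention above background. Accept the cross as selective when D1 is near zero and D2 is near one.
6. If both fall, validate an adult D1-restricted deletion before crediting behavior to D1 neurons. Normal behavior in a D2 knockout would still leave combined loss as an explanation.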